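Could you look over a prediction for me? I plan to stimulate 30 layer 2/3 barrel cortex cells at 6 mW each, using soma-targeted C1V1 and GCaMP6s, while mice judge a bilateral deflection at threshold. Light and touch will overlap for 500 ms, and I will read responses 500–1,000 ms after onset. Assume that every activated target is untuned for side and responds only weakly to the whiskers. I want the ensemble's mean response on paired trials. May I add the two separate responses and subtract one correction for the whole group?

Yes, one correction suits this ensemble. A shared correction goes wrong when the activated targets include cells strongly driven by the contralateral whiskers. Those cells, as a group, deliver the whole sum of their light and touch responses, so subtracting from them makes the forecast too low. Your targets are all untuned and weakly responsive, which leaves no such group to exempt.

Here is how I would run it. Mix light alone, bilateral deflection alone, the pairing and blanks in random order, giving each about 15% of trials, and use the other 40% for unilateral deflections. Average over your activated targets in your chosen window to obtain P for light, S for whiskers and C for the pairing. The correction is D = P + S − C. With your settings, expect something near 0.1 ΔF/F, and use the value you measure.

Estimate D in the first few sessions, then predict the ensemble mean in later sessions as P + S − D, just as you proposed.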